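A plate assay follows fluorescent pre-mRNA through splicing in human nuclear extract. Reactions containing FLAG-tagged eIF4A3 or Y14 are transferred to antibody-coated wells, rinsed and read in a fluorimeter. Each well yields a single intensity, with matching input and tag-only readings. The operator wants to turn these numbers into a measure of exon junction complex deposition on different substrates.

After background subtraction, an eIF4A3 well reports D + R, where D is RNA in deposited complexes and R is RNA held through loose spliceosomal recruitment. One reading cannot separate them.

MAGOH–Y14 locks deposited eIF4A3 shut, making it resistant to 1% Empigen BB, whereas recruitment is detergent-sensitive. Capturing and rinsing in Empigen therefore leaves approximately yD, where y is the relative yield. No crosslink is required, and Y14 also reports D because it remains attached through the clamp.

Use that reading. Since y is not established for plates, estimate it from Y14 recovery with Empigen divided by recovery without.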